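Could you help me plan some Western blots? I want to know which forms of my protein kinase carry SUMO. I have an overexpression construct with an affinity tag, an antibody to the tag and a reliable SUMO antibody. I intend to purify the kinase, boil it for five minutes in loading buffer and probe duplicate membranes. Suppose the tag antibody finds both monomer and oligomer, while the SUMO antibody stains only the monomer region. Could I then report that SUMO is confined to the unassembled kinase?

That result would leave the oligomer's SUMO status open. A protein that stays assembled in SDS can keep a modification out of an antibody's reach. The SDS-resistant dimer of the fly kinase Fused hides SUMO and phosphoserine 482, and SDS-resistant oligomers of mouse Ulk3 hide SUMO.

Your controls would miss this. The tag signal shows that the oligomer transferred, and the monomer signal shows that the SUMO antibody works. Neither shows that SUMO is accessible within the oligomer. How far the effect extends to unrelated proteins isn't established, so test your kinase as follows.

1. Run the purified protein on an SDS gel and cut out the oligomer, guided by size markers. Isolation must come first, or the monomers you release will run with those already in the sample.
2. Electroelute the protein and concentrate it.
3. Hold a portion in 2× SDS loading buffer at −18°C for 4 to 8 days. These conditions work for Fused and are a starting point for your kinase.
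4. Run equal aliquots of intact and incubated oligomer side by side, and probe for both SUMO and the tag.
5. Read the tag blot first. It must show oligomer in the intact lane and monomer in the incubated lane. Otherwise the comparison doesn't count, and you need to get those two states before interpreting it.
6. Divide the SUMO signal by the tag signal in each lane. A higher ratio in the released monomers indicates that the intact band under-reports SUMO.

Because the incubated lane contains only protein taken from the oligomer band, SUMO on those monomers belongs to the oligomer, however blank the original band looks. Write your conclusion about the assembled kinase from that lane.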